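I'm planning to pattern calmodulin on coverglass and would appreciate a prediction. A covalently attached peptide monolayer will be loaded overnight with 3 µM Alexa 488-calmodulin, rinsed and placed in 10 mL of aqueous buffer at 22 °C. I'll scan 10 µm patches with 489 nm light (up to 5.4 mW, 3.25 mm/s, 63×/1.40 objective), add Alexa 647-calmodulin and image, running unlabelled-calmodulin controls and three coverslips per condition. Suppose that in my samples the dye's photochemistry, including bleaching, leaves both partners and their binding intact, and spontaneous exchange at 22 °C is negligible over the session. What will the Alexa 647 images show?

Alexa 647-calmodulin can mark a scanned patch only if scanning frees peptide sites or otherwise makes the surface more adhesive. Here, photochemistry leaves the proteins and their binding intact, so a bleached calmodulin still occupies its peptide. With spontaneous exchange also negligible, the remaining plausible route to vacancies is heat from absorbed light.

The size of that heating can be estimated roughly. A dense layer of 10¹² dyes per cm², each with an absorption cross-section near 3 × 10⁻¹⁶ cm², absorbs about 0.03% of the beam. At 5.4 mW, that is under 2 µW. Even if all of it became heat in a spot of radius 0.2 µm, conduction into water and glass would limit the rise to around 1 K. Fluorescence emission, saturation and bleaching reduce this further, while water and coverglass absorb very little at 489 nm.

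The exposure is also brief. At 3.25 mm/s, the focus crosses a point in roughly 0.1 ms, and local heat disperses within microseconds, so successive lines cause no meaningful accumulation. Releasing an otherwise stable complex that quickly would require an enormous increase in its off-rate, corresponding to heating by many tens of degrees at least. The likely rise falls far short.

The Alexa 647 images should therefore show no scan-dependent pattern. Scanned patches and their surroundings should have the same low, roughly uniform signal, arising from nonspecific adsorption and any sites left unfilled during loading. The unlabelled-calmodulin controls should likewise show no patches. Dark, bleached patches should appear in the Alexa 488 channel, but they will represent lost fluorescence from protein that remains bound, with no corresponding gain in red signal.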